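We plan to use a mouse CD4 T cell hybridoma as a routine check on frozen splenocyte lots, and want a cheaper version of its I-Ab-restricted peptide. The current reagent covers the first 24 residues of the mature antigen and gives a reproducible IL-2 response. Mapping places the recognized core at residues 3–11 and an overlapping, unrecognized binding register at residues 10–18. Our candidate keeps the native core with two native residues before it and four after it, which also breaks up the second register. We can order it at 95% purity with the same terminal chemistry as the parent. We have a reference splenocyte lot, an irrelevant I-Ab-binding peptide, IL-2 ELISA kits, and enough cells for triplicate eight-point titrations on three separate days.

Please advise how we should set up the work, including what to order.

Your candidate works out to residues 1–15, which looks like a sensible truncation. It keeps the whole core and exactly the same amino terminus as the parent, so any contribution from the upstream flanking residues is preserved. Four downstream residues should cover the flank that a T cell receptor is likely to contact, and the open-ended class II groove readily accepts a peptide of this length. I would be surprised if recognition were lost.

Removing residues 16–24 takes away the end of the second register. If that register currently ties up some peptide in unrecognized complexes, the shorter version may be more potent. It could instead be somewhat weaker if it is degraded faster in culture. Neither outcome would disqualify it, but carrying over the old concentration could put you on the response plateau, where a mediocre splenocyte lot might pass. Your planned titrations will reveal any such shift.

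The shorter peptide might also depend less on antigen processing. However, a 24-residue peptide can often load directly onto class II molecules, so the existing assay was probably never a dependable test of processing. Both are reasonable checks of peptide presentation. Purity of 95% is ample for a hybridoma readout, matching the terminal chemistry removes another possible difference, and the irrelevant peptide will expose nonspecific IL-2 release. I see no need for a panel of truncations or substitutions.

Order native residues 1–15 at 95% purity with the parent's terminal chemistry. Titrate it beside the parent at matched molar concentrations on the reference lot, in triplicate on each of the three days, with the irrelevant peptide as your negative control. If it gives a reproducible curve with a comparable maximum, adopt it at a concentration near its own half-maximal response and judge each new lot against the reference at that dose.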